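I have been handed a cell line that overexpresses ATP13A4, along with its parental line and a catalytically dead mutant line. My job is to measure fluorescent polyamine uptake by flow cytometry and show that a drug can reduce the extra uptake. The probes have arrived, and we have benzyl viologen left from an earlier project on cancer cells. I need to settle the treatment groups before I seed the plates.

I can't assume our old blocker will carry over. Benzyl viologen can lower native uptake in one line yet leave uptake driven by overexpressed ATP13A4 untouched in another, making a working transporter look idle. I'll use the competing substrate methylglyoxal bis(guanylhydrazone), or MGBG, at 10 µM for 30 minutes, then add 1 µM BODIPY-polyamine for two hours, wash and read. The gap between wild type and dead mutant should shrink, though it may not close. The overexpression evidence covers only one cell background, so I'll pilot both drugs and check viability.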